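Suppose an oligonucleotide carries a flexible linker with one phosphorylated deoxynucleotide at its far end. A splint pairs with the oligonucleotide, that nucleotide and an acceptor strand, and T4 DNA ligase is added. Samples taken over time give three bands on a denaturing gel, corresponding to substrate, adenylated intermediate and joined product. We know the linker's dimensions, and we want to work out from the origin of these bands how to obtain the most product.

Substrate leaves its band only when the tethered nucleotide reaches the junction and the ligase adenylates it. The linker must therefore bridge the distance set by the unpaired splint bases opposite it.

A flexible chain is seldom fully stretched. Take its typical span as 0.79 times its extended phosphate-to-phosphate length. For hexaethylene glycol, 0.79 × 24.5 Å is about 19 Å.

Now treat n stacked bases as a helix with m = n + 1 steps. Each step rises 3.3 Å and turns 34.6° at a radius of 10 Å. The axial distance is 3.3m, and the sideways chord is 20 sin(17.3° × m). Pythagoras gives the span in ångströms:

d = √[(3.3m)² + (20 sin(17.3° × m))²]

One base gives about 13 Å, two give 18.6 Å, three give 23 Å and six give 29 Å. Two therefore match hexaethylene glycol.

A longer spacer must shorten itself by looping out. Adenines, although appealing as helix mimics, resist this because they stack strongly. Thymidines stack weakly and give way, so at six bases they should yield tens of times more product. Choose two thymidines, and keep to thymidine if extra length is required.

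Next, the adenylate must be sealed. Ligase that dissociates and recharges with ATP probably cannot finish the job, so keep ATP at or below 33 µM. Use 4 µM ligase with 3.3 µM substrate to avoid needing turnover, and add 1.25 equivalents each of splint and acceptor.

Finally, express each band as a fraction of all three. Persistent substrate implicates the spacer. Accumulating adenylate, about one nucleotide above substrate, calls for less ATP, a pairing check or more time. A mismatched splint should usually cut product roughly 100-fold.

This model is inferred from yields with one ligase, tether and junction, and it sets no sharp cutoff. Test neighboring lengths for other linkers, and calibrate each tethered base separately.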